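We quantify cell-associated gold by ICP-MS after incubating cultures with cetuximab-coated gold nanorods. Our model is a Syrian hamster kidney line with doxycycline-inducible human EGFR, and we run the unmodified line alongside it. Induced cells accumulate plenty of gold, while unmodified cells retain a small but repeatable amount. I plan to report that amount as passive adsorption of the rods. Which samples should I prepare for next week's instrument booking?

Prepare both the induced and the unmodified cells with and without excess free cetuximab, plus vehicle blanks for each. The unmodified cells may bind your rods through hamster EGFR, even though cetuximab does not bind the mouse receptor. Calling all their gold passive could substantially exaggerate how sticky the rods are.

Apply the competitor one hour ahead and leave it in during exposure. Try 80 µg/mL, checking that a higher dose suppresses no further. Wash and digest all samples identically, express gold per cell, and remove the matching blank.

For each culture, unblocked minus blocked gold is the EGFR-dependent amount. The gold remaining in blocked, induced cells is your model's background, which includes both adsorption and nonspecific uptake. A repeatable decrease in unmodified cells suggests a contribution from their own receptor.

Leave room for an isotype competitor, which should change nothing, and irrelevant-antibody rods, which should resemble the blocked samples. Support for hamster recognition is limited and may not carry over to your rods, so stain the unmodified cells with cetuximab and use knockdown before claiming the mechanism.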